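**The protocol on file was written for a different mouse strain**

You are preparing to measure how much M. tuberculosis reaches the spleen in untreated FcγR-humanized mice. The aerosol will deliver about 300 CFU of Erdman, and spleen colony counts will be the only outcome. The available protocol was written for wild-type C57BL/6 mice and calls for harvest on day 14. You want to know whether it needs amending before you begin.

**When the strain matters.** Two weeks after an Erdman aerosol, untreated humanized mice have lighter lung burdens than wild-type mice at both about 80 and about 300 CFU, and the difference resolves by four weeks. Their spleen counts are also lower at two weeks after the smaller inoculum. A borrowed date therefore needs scrutiny for early lung measurements and low-dose spleen measurements. For lung protection by human antibodies, a working alternative is about day 21 after roughly 18 CFU, with 50 μg injected intraperitoneally the day before infection and on day 10.

**What applies here.** You are counting only spleens, after about 300 CFU. At that dose the two strains show no early spleen gap. Whatever produces the difference in the lungs, it gives you no reason to move this measurement, and a later harvest would cost you direct comparability with wild-type day 14 counts.

**What to do.** Leave the protocol as written. Harvest the spleens on day 14, and plate your usual dilutions.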